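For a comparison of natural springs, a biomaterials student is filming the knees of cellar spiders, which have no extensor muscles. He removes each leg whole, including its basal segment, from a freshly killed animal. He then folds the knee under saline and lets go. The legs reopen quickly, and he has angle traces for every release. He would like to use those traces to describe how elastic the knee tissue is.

Consider how a trace is produced. Folding a joint through an angle θ displaces a fluid volume of roughly aθ, where a is the volume displaced per radian. If the coxa, the basal segment, is narrow enough to retain hemolymph, that volume must be accommodated elsewhere in the leg. With compliance C, the volume accommodated per unit pressure, the pressure rises by

P = aθ/C.

This supplies an opening torque aP. Adding a tissue spring of stiffness k gives

T = (k + a²/C)θ.

Both terms grow with the bend, so trapped fluid looks just like a springy knee. Even with k near zero, a detached leg could snap straight. To separate the terms, he must let the fluid escape.

He should use specimens relaxed with ethyl acetate vapor and kept in buffered saline, since ethanol fixation shortens muscles. After inspecting the coxal opening, he should film comparable bends at each stage.

1. Test the attached leg with and without raised trunk pressure.
2. Detach it with the coxa intact and bend it repeatedly, recording the order. Progressive slowing may mean leakage.
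3. Remove the coxa. Abrupt slowing, such as from a fraction of a second to several seconds, points to pressure inside the leg.
4. Cut both segments adjoining the knee at mid-length, leaving the ends open. Pressure can no longer persist, so fast extension now supports elasticity.
5. If extension survives, cut the ventral membrane while sparing the dorsal hinge. Loss of extension implicates that membrane.

Steps 3 and 4 matter most. Until then, his traces show passive extension independent of trunk pressure, with local pressure the likely explanation.

This approach rests on sparse, qualitative evidence from millipedes and centipedes, so spiders need their own series. Cutting damages tissue, and time ratios do not give shares of force. Confirming a value for k requires torque measurements across angles at controlled pressures.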